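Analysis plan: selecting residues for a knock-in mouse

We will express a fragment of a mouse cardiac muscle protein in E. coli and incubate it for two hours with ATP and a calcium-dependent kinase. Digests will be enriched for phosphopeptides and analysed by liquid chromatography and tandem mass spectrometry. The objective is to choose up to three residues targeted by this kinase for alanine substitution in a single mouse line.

Selection will rest on comparison with kinase-free reactions, since substrates from bacteria can yield phosphosites without added enzyme. As this is not consistent between laboratories, we will assess it in each batch of our fragment.

Four separate reactions will contain kinase and ATP, and four will contain ATP only. Replication is needed because a site can appear in some control runs and not others. All will receive equal β-casein and identical digestion, enrichment, acquisition and searching. A blank and the controls will be injected first, and detection frequency will be tabulated by site and condition.

If the controls are free of sites, reproducible identifications will be attributed to the kinase preparation. Otherwise, our provisional criterion will be a reproducible increase in β-casein-normalised peak area that exceeds replicate scatter. Areas will be extracted from all eight runs, whether or not the peptide was identified. Shared sites failing this criterion will remain possible targets.

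Only residues that qualify and are then confirmed independently, for example by radiolabelling of alanine mutants, will go into the mouse.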